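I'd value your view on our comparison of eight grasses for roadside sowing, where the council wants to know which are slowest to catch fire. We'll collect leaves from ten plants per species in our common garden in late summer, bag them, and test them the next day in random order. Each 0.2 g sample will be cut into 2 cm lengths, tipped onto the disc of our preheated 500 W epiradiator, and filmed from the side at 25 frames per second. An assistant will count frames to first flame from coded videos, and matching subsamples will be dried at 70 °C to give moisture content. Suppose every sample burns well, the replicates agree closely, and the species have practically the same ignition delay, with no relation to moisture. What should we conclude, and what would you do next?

Close agreement would show that the measurement is repeatable, but the missing moisture effect would make me doubt that it can distinguish the grasses. Water normally delays ignition because it takes energy to evaporate and dilutes the flammable gases. If wetter and drier leaves ignite together, the apparatus may be setting the time.

Filming is unlikely to be responsible, since 40 milliseconds per frame is ample for delays of seconds. Coding and random order make observer bias and drift poor explanations. Overnight storage could have narrowed the moisture range, but sealed bags should largely preserve it, and your subsamples will show whether there was enough spread to expect a relationship. The species could also be truly alike, particularly if all had cured by late summer.

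The risk I think most likely is that the exposure is too severe. A 0.2 g scatter of thin pieces lands directly on a very hot disc, where the first edge to dry can ignite while the rest is still wet. Time to first flame then reflects the most ignitable fragment, and differences that would matter beside a cigarette or a weak flame are compressed. Every sample burning well fits that reading, though it does not prove it. More replicates at the same setting would only sharpen the same answer.

I would tell the council that this test did not separate the species, which does not establish that they are equally safe. Next, I would hold samples on mesh above the disc, with a small pilot flame at a fixed position, and increase the gap until fresh and oven-dried leaves of one species give clearly different delays. Then repeat all eight at that setting, recording failures to ignite as results. If they still match, you have much better grounds for choosing on other qualities.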